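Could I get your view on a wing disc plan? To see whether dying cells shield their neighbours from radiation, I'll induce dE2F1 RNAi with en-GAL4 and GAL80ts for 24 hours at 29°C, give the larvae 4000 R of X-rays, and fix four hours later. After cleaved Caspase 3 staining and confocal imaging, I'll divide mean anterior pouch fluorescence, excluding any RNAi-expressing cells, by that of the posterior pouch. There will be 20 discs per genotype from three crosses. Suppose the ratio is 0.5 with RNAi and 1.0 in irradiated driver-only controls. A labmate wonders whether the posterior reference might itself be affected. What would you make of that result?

Let's draw the pouch and mark where the RNAi is expressed. An anterior-to-posterior ratio suits a driver such as ptc-GAL4, which kills cells in a stripe on the anterior side of the boundary and leaves the posterior free of RNAi. The method relies on that reference reporting radiation-induced death alone. But engrailed is expressed throughout the posterior compartment, so with en-GAL4 our reference is the very tissue we are killing. Excluding RNAi-expressing cells from the anterior measurement does nothing to fix the denominator.

How large would that effect need to be? Let's say irradiation gives 100 units of caspase signal in each compartment, making the control ratio 1.0. If dE2F1 knockdown brings the posterior to 200 and the anterior stays at 100, we get 0.5 with no protection whatsoever. A doubling is quite plausible, since we chose the knockdown to cause apoptosis and have let it run for a day. Knockdown could also alter the posterior's response to radiation, so we cannot simply subtract its unirradiated signal. The driver-only controls reveal none of this because they lack the RNAi.

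Real protection could give the same ratio, with the anterior falling to 50 and the posterior at 100, as could many mixtures of the two effects. The ratio cannot separate them.

So your labmate is right, and we should read 0.5 as most likely reflecting extra posterior death, with protection still untested. We can compare anterior signal directly between irradiated RNAi and driver-only discs, stained together and imaged identically, with unirradiated discs of both genotypes given the same temperature shift. Protection would appear as a smaller radiation-induced increase in the RNAi-free anterior, perhaps most clearly near the boundary. If we want an internal reference, we can switch to ptc-GAL4 and use distant posterior cells, after checking that their signal matches controls.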